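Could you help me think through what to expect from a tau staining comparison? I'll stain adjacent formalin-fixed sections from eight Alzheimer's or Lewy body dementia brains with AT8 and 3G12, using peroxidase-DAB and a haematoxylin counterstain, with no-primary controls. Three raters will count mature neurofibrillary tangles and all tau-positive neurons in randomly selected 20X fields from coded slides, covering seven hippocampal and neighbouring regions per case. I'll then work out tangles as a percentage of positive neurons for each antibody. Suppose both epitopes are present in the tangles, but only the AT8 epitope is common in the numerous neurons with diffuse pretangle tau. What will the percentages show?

The difference will come from the denominator. Both antibodies should label mature tangles, so tangle counts in adjacent sections should be similar. AT8 will also label the numerous pretangle neurons, whereas 3G12 will leave most of them unstained. As an illustration, a region with 20 tangles and 60 pretangle neurons would give 25% with AT8. If 3G12 picked up the same tangles and only five of the pretangle neurons, it would give 80%.

Calling a tangle does involve judgement, and your raters will disagree about some transitional cells. To erase or reverse a gap like this, however, they would have to classify most diffusely stained neurons as tangles on the AT8 slides, or reject most tangles on the 3G12 slides. Dense fibrillar inclusions are usually easy to distinguish from diffuse granular staining, and the same three people are scoring both stains on coded slides. A stricter or more lenient rater will shift the values somewhat while preserving their order.

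Expect tangles to make up a clearly higher percentage of positive neurons with 3G12 than with AT8. The gap will be widest where pretangle neurons are plentiful relative to tangles, and narrower where mature tangles dominate. The higher percentage will reflect 3G12's preference for mature tangles, with a similar number of tangles detected among fewer positive neurons overall.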